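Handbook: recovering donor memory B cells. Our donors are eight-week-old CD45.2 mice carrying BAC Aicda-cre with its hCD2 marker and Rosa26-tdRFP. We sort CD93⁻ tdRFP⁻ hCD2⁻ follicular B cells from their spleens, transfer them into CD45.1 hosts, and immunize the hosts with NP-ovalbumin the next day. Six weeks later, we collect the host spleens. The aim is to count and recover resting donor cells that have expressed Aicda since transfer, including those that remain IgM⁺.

The usual gate takes resting tdRFP⁺hCD2⁻ cells, and its flaw in intact young mice is that most can be naive cells labeled during development. Our donor cells were already mature and unlabeled at transfer, so that source is absent. Use the usual gate.

1. Review the input purity record. Developmental labeling differs between labs, and this confirms that yours was sorted out.
2. Gate live CD3⁻CD19⁺B220⁺CD138⁻ singlets, because plasma cells and some T cells can also carry the label.
3. Select CD45.2⁺CD45.1⁻ cells, so that everything counted descends from the transferred population.
4. Keep CD38⁺GL7⁻ cells to remove any lingering germinal centers.
5. Count and sort tdRFP⁺hCD2⁻ cells. They gained the label as mature cells and have since stopped expressing Aicda.
6. Retain every isotype. Demanding class switching or extra memory markers is worthwhile when labeled naive cells crowd the gate, but here it would discard IgM⁺ cells that we want.
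7. Report the result as labeled donor memory, since responders that never activated Cre go uncounted.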